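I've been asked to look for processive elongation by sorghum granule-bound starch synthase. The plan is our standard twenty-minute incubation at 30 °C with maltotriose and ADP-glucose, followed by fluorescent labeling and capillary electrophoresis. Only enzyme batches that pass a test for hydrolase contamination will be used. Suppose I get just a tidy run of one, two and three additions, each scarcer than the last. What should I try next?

I needn't blame an amylase for trimming away long products, since the batches will have been screened.

What bothers me is that I would have sampled only the bottom of a series. An enzyme that builds chains need not handle every size the same way, and an assay can't reveal behavior that begins at a length its products never reach.

Mine would end at six units, DP6. The barley enzyme looks distributive that far too, yet it piles up DP7 and appears processive from DP8, with an abrupt, roughly threefold gain in activity. The reason is unknown, and sorghum needn't match, but I could be calling it distributive without ever having offered it a suitable chain.

So I'll change the length next. Moving only to DP7 won't do, because faster use of its products could imitate processivity. I'll measure initial rates across all our acceptors at 10 mM, with 1 mM ADP-glucose, and pick one at or past any jump, provisionally DP9. That and maltotriose will each run at 5 mM with 7.5 mM donor, sampled from a few percent conversion until depletion, for hours if necessary. I'll set both against a distributive simulation using rates measured below saturation, matched for glucose incorporated. The sign to look for is a tail longer than the model allows, while the starting acceptor still exceeds its first product.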